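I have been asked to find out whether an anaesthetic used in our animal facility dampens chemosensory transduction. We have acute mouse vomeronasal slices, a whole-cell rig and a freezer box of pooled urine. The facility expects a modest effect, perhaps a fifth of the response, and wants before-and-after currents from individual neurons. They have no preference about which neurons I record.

First I need a current large enough to lose a fifth of. Urine at 1:100 would give me plenty of responders, but only a few picoamperes at −70 mV, so the change would be about as small as my noise.

Since any neuron will do, I will use 10 nM 17β-estradiol 3,17-disulfate (E1050) and plan around 500 pA. A fifth of that is 100 pA. The price is screening, because perhaps one cell in ten responds, and possibly fewer than one in a hundred. I will search the apical layer, with calcium imaging if needed.

I will dilute the DMSO stock on the day, match vehicle throughout, and give focal 5 s pulses at −70 mV. Vehicle repeats will show the recovery interval, rundown and variability. For each cell I will calculate 1 − I(anaesthetic)/I(control), then check washout.

That amplitude rests on limited evidence from mice lacking one or both copies of the type 3 InsP3 receptor gene. My first sessions must confirm it with our animals and internal solution.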